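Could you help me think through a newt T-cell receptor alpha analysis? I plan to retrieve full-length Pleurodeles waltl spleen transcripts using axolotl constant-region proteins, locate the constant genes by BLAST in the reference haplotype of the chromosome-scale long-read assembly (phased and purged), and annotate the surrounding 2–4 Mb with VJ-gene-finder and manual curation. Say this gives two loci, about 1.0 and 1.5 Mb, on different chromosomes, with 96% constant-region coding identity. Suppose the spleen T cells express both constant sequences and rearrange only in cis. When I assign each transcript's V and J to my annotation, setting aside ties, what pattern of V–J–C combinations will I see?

Rearrangement in cis joins a V and a J to the constant gene of the same locus. The question is whether assignment against one reference haplotype preserves that pattern.

One concern is that the two loci are really alleles that the assembler placed separately. That would require a megabase-scale haplotype to survive phasing and purging and then be scaffolded onto the wrong chromosome. This is unlikely in a chromosome-scale long-read assembly, and 4% coding divergence is high for ordinary constant-gene alleles. Distinct flanking genes and normal read depth at both loci would confirm the duplication.

A second concern is that the spleen donor's alleles differ from the reference. These differences do not cancel, and discarding ties does not remove a confident but wrong match. To scramble the pattern, however, allelic differences would have to rival those between the loci. If the segments have diverged about as much as the constant genes, corresponding V genes differ at roughly 12 of 300 bases, against perhaps one to three between alleles. Most V calls should therefore hold. J segments are more vulnerable, since they might differ at only two of about 60 bases before junctional trimming, although losing those sites usually produces a tie. A donor segment missing from the annotation could also be assigned to its counterpart at the other locus.

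The expected result is two largely separate sets of combinations: locus 1 V and J segments with the locus 1 constant sequence, and locus 2 segments with the locus 2 constant sequence, with varied V–J pairing within each. A small minority may appear mixed, especially where a call rests on one or two bases or the best match is imperfect. Those should be checked as allelic variants, annotation gaps or library chimeras, and are not by themselves evidence of rearrangement between chromosomes.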